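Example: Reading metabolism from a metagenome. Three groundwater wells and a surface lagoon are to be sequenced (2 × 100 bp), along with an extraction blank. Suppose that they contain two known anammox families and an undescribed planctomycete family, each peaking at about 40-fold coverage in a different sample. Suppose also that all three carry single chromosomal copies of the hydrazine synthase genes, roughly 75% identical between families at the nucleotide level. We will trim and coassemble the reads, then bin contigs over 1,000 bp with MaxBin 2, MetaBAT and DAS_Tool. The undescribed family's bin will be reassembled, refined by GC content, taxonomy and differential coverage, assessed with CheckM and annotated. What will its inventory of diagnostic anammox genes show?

The inventory should show that the undescribed family has its own hydrazine synthase genes, hzsA, hzsB and hzsC, marking it as a likely anammox organism. If it runs the usual pathway and the bin is nearly complete, hydrazine dehydrogenase and hydroxylamine oxidoreductase-like genes should accompany them.

At about 40-fold coverage, a single-copy chromosomal locus is well sampled and should assemble into a contig comfortably above the 1,000 bp cutoff. Hydrazine synthase is the most telling marker because it makes the intermediate characteristic of anammox, whereas relatives of the other enzymes occur in many bacteria.

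With two known anammox families in the same coassembly, could the new bin simply have picked up their genes? That would require either sequences similar enough to merge during assembly or abundance patterns similar enough to confuse binning. At 75% identity, the copies differ at roughly 25 positions in every 100 bp read. Assemblers join reads through exact matches tens of bases long, so the three versions will assemble separately, and read pairs can bridge the occasional short conserved stretch. The same divergence keeps reads from mapping to the wrong family during reassembly.

Binning has an equally clear signal. Each family peaks in a different sample, and a single-copy chromosomal gene rises and falls with the rest of its genome. A contig from a known family would have the wrong coverage profile for the new bin and would be excluded during refinement. CheckM describes the bin's overall quality, but it is this sequence divergence and coverage pattern that secure the assignment.

The hydrazine synthase genes can therefore be credited to the undescribed family, supporting the conclusion that it has the genetic potential for anaerobic ammonium oxidation.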